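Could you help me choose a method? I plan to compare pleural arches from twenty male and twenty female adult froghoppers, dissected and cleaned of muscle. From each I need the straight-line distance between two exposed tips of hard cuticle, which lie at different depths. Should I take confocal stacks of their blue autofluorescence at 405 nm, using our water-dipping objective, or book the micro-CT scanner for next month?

Use the confocal, though there is one thing to think through. You will be collecting light that more than one material gives off. That misleads whenever the whole signal is credited to just one of them. In these arches, chitinous cuticle glows blue as well as the rubbery protein resilin, so anyone counting blue voxels as resilin would tend to find too much. That job needs the resilin stained with Acridine Orange.

Your measurement, however, never assigns a voxel to resilin. The overlap will be there, but it cannot move a tip, and the cuticle's glow is what lets you see your landmarks. Image the arches unstained at 405 nm, collecting 410–465 nm. Mark both tips in each stack, and calculate the distance from their three coordinates.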